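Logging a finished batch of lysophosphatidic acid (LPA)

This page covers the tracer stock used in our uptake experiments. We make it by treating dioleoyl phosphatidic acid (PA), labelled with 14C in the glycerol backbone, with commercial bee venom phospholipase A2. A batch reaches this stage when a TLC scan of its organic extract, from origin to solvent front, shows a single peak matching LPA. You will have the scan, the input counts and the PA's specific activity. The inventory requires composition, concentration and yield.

Take the scan at face value. A single peak is inconclusive when the label is 32P, because apparent phosphatase activity in bee venom preparations can strip that label from LPA and leave undetected monoglyceride. Our label is in the glycerol, so any monoglyceride would remain radioactive, extract into the organic layer and appear near the front. A full lane with only an LPA peak already shows that it has not accumulated appreciably.

1. File the scan with the batch record and mark the digestion complete. The absence of a PA peak shows that no detectable substrate remains in the extract.

2. Bring the extract to a known volume and mix it thoroughly. LPA can cling to the vessel after drying, and undissolved material makes sampling unreliable.

3. Count duplicate aliquots, subtract background and convert to dpm. Evaporate any chloroform before adding scintillant, because it quenches the signal.

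4. Calculate the concentration as aliquot dpm / (specific activity in dpm per nmol × aliquot volume). The PA's molar specific activity applies unchanged because removing an acyl chain removes no label. Decay of 14C is negligible over the life of the stock.

5. Calculate the yield as total extract dpm / input dpm. Use this measured recovery because some LPA ordinarily stays in the aqueous layer or is lost in transfers.

6. Enter the composition as LPA plus oleic acid. The enzyme releases one fatty acid from each PA, and it is absent from the scan because it carries no label. Users should include their usual oleic acid control.

7. Divide the stock into aliquots, record the date and enzyme lot, and freeze it. Small portions avoid repeated warming and solvent loss. The batch can be released without an additional neutral lipid plate or a measurement of free phosphate.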